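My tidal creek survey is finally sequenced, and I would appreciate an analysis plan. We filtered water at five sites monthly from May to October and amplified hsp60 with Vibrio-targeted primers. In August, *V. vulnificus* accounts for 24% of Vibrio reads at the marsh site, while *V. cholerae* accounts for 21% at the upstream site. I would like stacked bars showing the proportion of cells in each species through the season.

Plotting those percentages directly would probably make both species look too common. Each could be nearer a tenth of the cells at its site. Both have hsp60 on each chromosome, which, along with primer affinity, may raise their read yield. Support for that estimate is slim and laboratory-based, so measure the effect in your own workflow.

Begin with a genome-derived reference trimmed to the amplicon, with both copies labeled. Keep reads at least 90% identical to a Vibrio entry as an initial filter, classify them, and pool the copies by species.

The essential step is to carry even and uneven mixtures of counted cells of your main species through extraction and sequencing. The even one gives each efficiency, e = read share / cell share. Your bar segments are then p_i = (r_i/e_i) / Σ(r_j/e_j), where r is the creek read share. Judge the error by how well this reconstructs the uneven mixtures, and show intervals across plausible efficiencies for uncalibrated species. Finally, run total Vibrio qPCR to flag months with too few vibrios for a dependable profile.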